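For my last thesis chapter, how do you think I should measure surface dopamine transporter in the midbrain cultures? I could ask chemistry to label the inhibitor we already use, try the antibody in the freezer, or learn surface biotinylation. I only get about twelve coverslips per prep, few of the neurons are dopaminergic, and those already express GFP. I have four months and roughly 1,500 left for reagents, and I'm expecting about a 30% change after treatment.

I'd image live GFP-positive neurons with a fluorescent inhibitor, ideally an established one such as JHC 1-64, since making your own could consume your four months. Biotinylation needs more material than you have, and the antibody only helps if it recognizes an extracellular epitope.

1. Spend one prep validating, starting at 10 to 20 nM for 20 minutes, kept cool to limit internalization. Define background with 10 µM nomifensine.
2. Check that your treatment doesn't compete for binding.
3. Run five control, five treated and two blocked coverslips per prep, labeling after treatment and measuring blind within GFP masks.
4. Plan on about six preps as your replicates, adjusting for pilot variability.

If you can't obtain the probe within a month, ask chemistry to make that exact compound, since swapping the dye can greatly change affinity.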